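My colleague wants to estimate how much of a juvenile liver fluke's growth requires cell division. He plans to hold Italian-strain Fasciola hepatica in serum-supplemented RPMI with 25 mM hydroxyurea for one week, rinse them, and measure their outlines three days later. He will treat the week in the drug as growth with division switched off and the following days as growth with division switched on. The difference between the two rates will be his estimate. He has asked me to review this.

The second period cannot stand for restored division. Juveniles do grow in the three days after this treatment, by around a fifth in area, but EdU-labelled nuclei remain scarce. His subtraction would credit division with growth that occurs while proliferation is still low.

He should give 24-hour EdU pulses and measure *nanos* and *ago-2* at the end of exposure and three and seven days afterwards, beside untreated worms of matching age. Unless labelling and markers both recover, he should drop the subtraction and report growth and proliferation separately.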